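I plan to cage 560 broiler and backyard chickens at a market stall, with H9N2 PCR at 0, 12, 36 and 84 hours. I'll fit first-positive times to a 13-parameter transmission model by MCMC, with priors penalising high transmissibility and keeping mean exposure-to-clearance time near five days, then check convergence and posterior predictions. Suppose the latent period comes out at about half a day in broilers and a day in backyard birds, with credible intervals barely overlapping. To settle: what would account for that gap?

The likeliest explanation is that broilers really do start shedding detectable virus sooner after exposure, perhaps through differences in breed, age or prior immunity, which this design cannot separate.

Could the priors have made the gap? Restricting transmissibility and clearance time can shift the absolute latent periods and the estimated fractions already exposed. But the same constraints apply to both types, so they give no reason for backyard birds to come out slower. That ordering has to come from the first-positive times, and swabs at 12 and 36 hours are well placed to capture it. I will report a latent period roughly half a day longer in backyard birds, with both credible intervals.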